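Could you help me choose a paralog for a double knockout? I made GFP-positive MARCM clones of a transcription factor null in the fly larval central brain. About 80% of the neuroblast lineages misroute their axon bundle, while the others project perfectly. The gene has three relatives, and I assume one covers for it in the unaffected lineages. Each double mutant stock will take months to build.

Most people would rank the paralogs by expression, but first establish that the unaffected lineages are mutant. Central brain neuroblasts can heritably silence intact tub-GAL80, turning green while staying heterozygous. This could explain your whole 20%.

Repeat the experiment with an antibody against your factor, call genotypes blind to projections, and rescore only clones lacking the protein. Also divide neuroblast clones per lobe in unshocked siblings, counting empty lobes, by the induced rate to estimate the false fraction. Pursue paralogs only if some verified mutants still project normally.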